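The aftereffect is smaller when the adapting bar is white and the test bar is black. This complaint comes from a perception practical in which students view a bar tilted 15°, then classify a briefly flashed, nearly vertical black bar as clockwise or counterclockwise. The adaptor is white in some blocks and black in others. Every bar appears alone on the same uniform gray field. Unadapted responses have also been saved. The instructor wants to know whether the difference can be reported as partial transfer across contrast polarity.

Data like these arise when prolonged viewing changes the responses of orientation-selective neurons, pushing a later bar's apparent tilt away from the adaptor. An adaptor that affects the neurons serving the test less strongly produces a smaller push.

A reduced shift can also come from a change of background. That happens, for instance, when an illusory contour built from a field of lines is followed by a bar on blank gray. Equal mean luminance gives no protection, and the test then needs similar lines without the offsets. In this practical, however, every bar stands alone on one gray field. The backgrounds already agree, so keep the displays and use the ordinary analysis.

1. Confirm that white and black adaptors had the same size, duration and contrast magnitude, and that block order was counterbalanced. Otherwise, one may simply have been a weaker adaptor.
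2. For each student and condition, fit P(clockwise) = 1/(1 + exp(−a(x − b))). Here x is the test angle, b is the angle that looks vertical, and a is the steepness.
3. Inspect the fits. The tested angles should bracket b, and a very shallow curve makes its estimate unreliable.
4. Subtract the unadapted b from each adapted b. If both adapting directions were used, reverse the sign for one so that repulsion is always positive.
5. Take the difference between black-adaptor and white-adaptor shifts within each student, and report the class mean with a confidence interval.
6. For a transfer fraction, divide the mean white-to-black shift by the mean black-to-black shift, provided the latter is well above zero. Both were obtained with an unchanged background, so the ratio is fair.

If the white-to-black shift is reliably above zero and below the black-to-black shift, report partial transfer. Adding texture behind the test would only introduce a mismatch.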